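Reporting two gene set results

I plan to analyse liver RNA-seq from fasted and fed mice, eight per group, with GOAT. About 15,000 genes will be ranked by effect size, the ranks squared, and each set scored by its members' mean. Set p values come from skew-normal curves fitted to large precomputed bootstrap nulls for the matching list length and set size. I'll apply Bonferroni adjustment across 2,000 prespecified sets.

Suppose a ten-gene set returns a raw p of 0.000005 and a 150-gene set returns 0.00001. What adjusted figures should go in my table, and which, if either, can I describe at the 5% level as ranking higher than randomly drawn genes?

Let's start with the arithmetic. Across 2,000 sets, our raw threshold is 0.05/2,000, or 0.000025. The ten-gene set clears it fivefold and the 150-gene set 2.5-fold, so that is how badly the p values would have to be understated to change our decision.

Could the fitted curves be that optimistic so far into the tail, especially with only ten genes? Squared ranks are bounded and have a skewness of roughly 0.64, whatever the original effect sizes were. Averaging ten brings that down to about 0.2, and averaging 150 to about 0.05. A skew-normal handles such mild asymmetry easily, and we are using nulls matched to both set size and list length. The extreme tail won't be exact, but our real scores have a ceiling while the curve runs on indefinitely, so for the small set we would expect it to err on the conservative side, if anything. An understatement large enough to matter is unlikely for either set.

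We might also wonder about co-regulation, since liver genes in a pathway tend to move together. That would matter if we treated these p values as error rates over repeated mouse experiments. Our claim, though, is that the members rank higher than randomly drawn genes in this list, which is exactly what the bootstrap tests.

So we enter adjusted p values of 0.01 for the ten-gene set and 0.02 for the 150-gene set. We can describe both as ranking significantly higher than randomly drawn genes at the 5% level after Bonferroni correction.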